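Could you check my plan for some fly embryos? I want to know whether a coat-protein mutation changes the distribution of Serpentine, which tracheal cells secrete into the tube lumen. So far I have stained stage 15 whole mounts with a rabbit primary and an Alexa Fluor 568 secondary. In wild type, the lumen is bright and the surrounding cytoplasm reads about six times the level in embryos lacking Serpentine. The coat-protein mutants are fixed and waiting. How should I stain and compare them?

Carry on with the conjugated secondary. That reagent misleads when a protein is so sparse in transit that even wild-type cytoplasm looks blank. A mutant can then lose that pool unnoticed while its destination still stains, and you need enzymatic amplification to see the loss. Your wild-type cytoplasm is already well above that of embryos lacking the target, so you can measure both pools. Amplifying would add background and sacrifice a sharp, roughly linear signal.

1. Gather stage-matched wild-type, mutant and Serpentine-deficient embryos that were fixed in the same way, preferably from several independent collections.
2. Block and incubate them in parallel, using one primary mix at your established dilution. Leave the primary out of one extra tube.
3. Wash thoroughly, apply the same Alexa Fluor 568 secondary to every tube, and keep the samples dark.
4. Wash again and mount in antifade.
5. Choose confocal settings that avoid saturation in the brightest genotype, then collect sections through the full depth of the tracheal cells. If the lumen and cytoplasm need different settings, take two stacks per embryo and keep each setting constant across genotypes.
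6. With the genotypes concealed, outline the lumen and cytoplasm separately in the same tracheal segment. Subtract the corresponding background measured in the deficient embryos.
7. Compare each compartment between genotypes, treating the embryo as the unit and checking that the collections agree.

A dimmer lumen with brighter cytoplasm would be consistent with retention in the cells, whereas dimming in both would suggest less protein overall. If neither changes, you can report that no difference was detected within the precision of your measurements, because the stain had room to show a decrease in either place.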